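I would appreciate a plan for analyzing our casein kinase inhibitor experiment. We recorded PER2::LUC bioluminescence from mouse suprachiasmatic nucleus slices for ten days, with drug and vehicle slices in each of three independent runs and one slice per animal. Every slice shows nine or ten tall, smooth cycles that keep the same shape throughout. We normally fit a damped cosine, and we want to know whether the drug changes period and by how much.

Fit your usual damped cosine to each slice and compare the periods between groups. The choice of estimator becomes a concern when recordings contain only a few shallow cycles that change shape. In that case, peaks, troughs, crossings, and fits can give opposing treatment effects and must be examined separately. Your slices have nine or ten strong cycles of constant shape, so those landmarks keep pace with one another and a single estimator is enough.

Trim the first 12 hours, remove any spikes, and subtract the baseline with a centered 24-hour moving average. Fit y = A·exp(−kt)·cos(2πt/τ + φ) over a common span, such as hours 24 to 228, and inspect the residuals as you would for any fit.

Take one τ per animal and calculate the drug mean minus the vehicle mean. Obtain a p-value by reshuffling treatment labels 10,000 times within runs. Report the difference in hours, its confidence interval, and the number of animals. If the interval excludes zero, you can state the direction plainly.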